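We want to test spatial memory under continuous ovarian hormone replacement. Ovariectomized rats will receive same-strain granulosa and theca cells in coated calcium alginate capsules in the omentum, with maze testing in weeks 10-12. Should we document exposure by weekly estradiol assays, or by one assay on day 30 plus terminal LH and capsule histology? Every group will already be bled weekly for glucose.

Sampling stress would normally count against frequent assays, but your animals face the same bleeds either way.

What separates the options is that the second certifies a delivery device weeks before you depend on it. Implanted materials can change in the interval, and evidence that the cells inside are alive doesn't establish their output.

Your maze sessions come after day 40-60, when estradiol from such capsules can start declining. LH can stay suppressed and progesterone constant, with intact capsules, viable cells and minimal fibrosis. You might then dismiss a memory benefit at a dose the rats were no longer getting.

Choose weekly assays, continued through day 90, with ovary-intact and empty-capsule groups for reference. Experience with calcium gels varies between labs, so only your own curve will tell you whether exposure held. Should estradiol alone sag, suspect the gel, possibly calcification, sooner than luteinization. For the next cohort, try strontium crosslinking beside an otherwise identical calcium group, since support for that fix is still limited.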